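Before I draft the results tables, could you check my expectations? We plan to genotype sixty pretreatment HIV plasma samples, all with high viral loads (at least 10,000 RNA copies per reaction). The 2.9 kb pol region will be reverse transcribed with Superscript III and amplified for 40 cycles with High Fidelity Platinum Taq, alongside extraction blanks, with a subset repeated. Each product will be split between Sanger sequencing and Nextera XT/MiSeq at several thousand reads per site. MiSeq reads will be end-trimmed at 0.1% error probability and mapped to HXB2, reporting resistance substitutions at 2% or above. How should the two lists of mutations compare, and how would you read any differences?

We have one PCR product read in two ways. Sanger reports the population average and usually detects mixtures above roughly 15 to 20%, while MiSeq counts individual reads. For those counts to represent virus, we need plenty of starting genomes. At 10,000 copies, a 2% variant contributes 200. Even if only a tenth yield full-length cDNA, we retain about 20, so percentages near the cutoff will be noisy but meaningful.

Could the enzymes manufacture variants? Quality trimming cannot remove reverse transcription or PCR errors, but with this input they should generally total a few tenths of a percent or less at a given site. An early error in one template is diluted by all the others. Homopolymers are the main exception, particularly around K65R in subtype C, so calls there just above 2% deserve a closer look.

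Mapping assumes that the sample resembles the reference, and HIV is diverse. However, pol is relatively conserved, and a tolerant aligner should handle ordinary subtype differences from HXB2. We would remap to the sample's own consensus if we saw coverage dips or insertions. Nextera also covers amplicon ends poorly, so we should confirm depth at the resistance codons.

We should therefore expect MiSeq to recover essentially every Sanger mutation and add some, mostly between 2% and 20%, in a subset of patients. Many pretreatment samples will have identical or empty lists. We can read the extras as probably real minority variants, with most confidence above about 5% or when reproduced from RNA, although their presence alone doesn't establish clinical impact. A Sanger-only call, or a MiSeq call well above 25% missing from Sanger, should prompt a check of the trace, alignment and sample identity. The tables can separate shared calls, MiSeq-only calls with frequencies, and the rare Sanger-only calls.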